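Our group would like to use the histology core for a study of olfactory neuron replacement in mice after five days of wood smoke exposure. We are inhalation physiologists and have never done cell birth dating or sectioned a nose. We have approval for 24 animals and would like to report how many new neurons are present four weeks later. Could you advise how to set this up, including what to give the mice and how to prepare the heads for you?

I'd give EdU after exposure to label dividing progenitors, then count cells positive for both EdU and olfactory marker protein (OMP), which identifies mature neurons, at four weeks. A reasonable starting regimen is 50 mg/kg intraperitoneally once daily for five days, beginning the day after the last exposure. BrdU at the same dose is cheaper, but needs a harsh denaturation step that complicates co-staining. Check that your approval covers the injections and perfusion.

Use eight smoke-exposed and eight filtered-air mice for the four-week endpoint, balanced by sex and injected identically, because these neurons turn over normally. Collect the remaining four per group two hours after the first injection. They will show whether the smoke caused injury and proliferation, without which a negative result is hard to interpret. If possible, run them first so that you can check the exposure and processing before committing the rest.

Perfuse with PBS followed by 4% paraformaldehyde. Remove the skin, lower jaw, eyes and back of the skull, leaving the nose and olfactory bulbs intact. Gently flush fixative through the nasopharynx until it runs from the nostrils, since trapped air keeps it off the epithelium. Postfix overnight at 4°C, then bring us the heads in cold PBS, unfrozen and labeled with coded IDs. Include a piece of small intestine from the early animals as an EdU-positive control.

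Allow one to two weeks for decalcification in 10% EDTA at pH 7.4, followed by sucrose cryoprotection and coronal frozen sections at 12 to 14 µm. Avoid acid decalcifiers, which can compromise staining. Paraffin is the better choice if detailed pathology is also a priority.

Report double-positive cells per millimeter of epithelium at four matched levels, with the mouse as the replicate. Include epithelial thickness and total OMP-positive cells, and score the septum and turbinates separately because inhalation injury is patchy. Your count will represent surviving neurons born around the labeling period, rather than every neuron replaced.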